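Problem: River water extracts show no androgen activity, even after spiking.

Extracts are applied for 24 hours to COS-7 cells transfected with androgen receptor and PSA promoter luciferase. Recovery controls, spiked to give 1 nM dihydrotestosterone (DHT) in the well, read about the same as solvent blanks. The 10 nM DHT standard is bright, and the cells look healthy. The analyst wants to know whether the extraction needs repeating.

Light appears only when hormone-bound receptor activates the promoter, so the promoter helps set the detection limit. Although DHT binds tightly, PSA can be nearly off at 1 nM and strongly on at 10 nM. Even a fully recovered spike could therefore look blank.

Before re-extracting, run pure DHT at 0, 0.1, 1, 3 and 10 nM on PSA and a tandem-element reporter. This local check matters because experience varies among laboratories. If pure 1 nM activates only the tandem construct, switch to it and retest the spikes and samples.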